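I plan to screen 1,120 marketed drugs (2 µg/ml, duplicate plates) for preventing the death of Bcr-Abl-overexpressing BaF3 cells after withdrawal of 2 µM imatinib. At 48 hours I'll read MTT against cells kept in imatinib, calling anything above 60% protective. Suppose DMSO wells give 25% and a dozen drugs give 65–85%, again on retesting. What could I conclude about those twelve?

Your hits give about 2.6 to 3.4 times the DMSO signal, so I would ask what else could produce that much formazan. For a typical drug, 2 µg/ml is roughly 5 µM, whereas MTT is usually near 1 mM and a healthy well converts roughly tens of micromolar or more. Direct reduction by a drug would therefore fall short unless it cycles catalytically, which should be uncommon. Increased reduction per cell is possible, but it would have to nearly triple to explain a hit alone.

The reference wells could also run out of room. With a doubling time of roughly 12 to 20 hours, BaF3 cells expand about 5- to 16-fold in 48 hours, and a dense control could plateau. That would inflate every percentage, but it would not create the gap between hits and DMSO. Growth does mean that 75% of control signal is not 75% survival, and that a protective but cytostatic drug could be missed.

Finally, roughly 5 µM is ample for a potent Abl inhibitor to replace imatinib. Any such hit would be a real rescue by the expected route, and a useful positive control.

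You could conclude that the twelve reproducibly preserve viable, metabolically active cell mass after withdrawal at this dose, most likely by reducing death. You could not yet say how they act, or that protection lasts beyond 48 hours. Confirm them with viable counts and Annexin V/propidium iodide across doses, then blot phospho-Bcr-Abl and phospho-STAT5 to separate imatinib substitutes from drugs acting downstream or in parallel.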